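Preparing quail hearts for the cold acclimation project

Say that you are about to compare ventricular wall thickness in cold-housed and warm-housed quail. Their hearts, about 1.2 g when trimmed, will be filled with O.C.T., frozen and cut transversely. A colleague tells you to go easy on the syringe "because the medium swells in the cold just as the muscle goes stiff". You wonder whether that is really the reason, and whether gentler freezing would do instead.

That explanation is only a possibility. A full predicted stroke volume can rupture a bird heart's right wall at freezing, but the cause has not been shown. Injection may already overstretch the ventricle, in which case gentler freezing alone might not help.

1. Arrest hearts in diastole, so that all are measured relaxed. Trim, blot and weigh within six hours of death, since mass sets the fill.
2. Inject half of 0.175 × M^1.05 mL per ventricle, with M in grams, aiming to define the chambers without tearing them. A 1.2 g heart takes about 0.11 mL.
3. Begin with spares, as this fill still needs confirming in quail. Freeze them aligned on the long axis to avoid oblique cuts.
4. Inspect the right wall before freezing and after sectioning, because the timing guides your response. For early tears, inject less and look for dissection nicks. For later ones, try less medium first. For collapsed cavities, exclude leaks before adding any.
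5. Apply the fraction that leaves intact walls and open chambers to both temperature groups, so that their measurements are comparable.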